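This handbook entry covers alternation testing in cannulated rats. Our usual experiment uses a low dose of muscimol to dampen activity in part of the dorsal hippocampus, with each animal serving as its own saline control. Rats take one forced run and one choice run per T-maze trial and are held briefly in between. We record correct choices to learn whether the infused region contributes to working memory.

An alternation score counts correct choices whichever cue produced them. After partial inactivation, an arm's markings or texture may sustain normal performance even on a freshly cleaned maze.

1. Include both stationary and rotated sessions, because stationary testing alone can miss the impairment.
2. Use a symmetrical plus maze, always blocking north and starting south, so that turning it leaves the route unchanged.
3. Give about twelve standard sessions and at least four rotation sessions without drug, so that neither procedure is novel at testing.
4. On rotated trials, turn the maze between runs, mixing 90° and 180° and both directions unpredictably. This step matters most, since it stops any physical arm from reliably signaling food.
5. Reward the side of the room opposite the sample, because location defines the correct answer.
6. Match handling and delays, and counterbalance infusion and task order, so that these cannot explain a difference.
7. Compare muscimol with saline in each version, and test drug by task before claiming the effects differ.

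This procedure is extrapolated from limited chemogenetic work. Verify that saline performance with rotation comfortably exceeds chance.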